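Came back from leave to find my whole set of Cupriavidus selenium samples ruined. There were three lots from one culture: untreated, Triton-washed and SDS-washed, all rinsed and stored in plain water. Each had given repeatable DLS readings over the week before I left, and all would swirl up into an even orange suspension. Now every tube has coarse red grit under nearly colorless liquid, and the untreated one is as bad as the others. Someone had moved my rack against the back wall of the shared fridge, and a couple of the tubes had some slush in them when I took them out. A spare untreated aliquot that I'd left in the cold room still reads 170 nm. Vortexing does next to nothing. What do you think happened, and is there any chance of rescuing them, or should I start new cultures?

They almost certainly froze against the back wall. Growing ice squeezes particles together, and plain water offers no protection, even with the natural coating intact. The slush and your healthy cold room aliquot both fit.

Start new cultures now, because freeze aggregation is usually irreversible. Meanwhile, one rescue attempt is worth an hour:

1. Bath sonicate a portion of each lot for 10 to 15 minutes in cold water. If grit remains, try a probe at low amplitude for one to two minutes in short pulses on ice, since heat encourages crystallization.
2. Spin at about 500 g for two minutes. A colorless supernatant means there is little to recover.
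3. If it is orange, run DLS immediately and again the next day, comparing size and polydispersity with your earlier readings.

Even if the size returns, I'd use that material only for pilot work, because you will have selected a fraction and possibly altered the coatings you wanted to compare. The grit is still usable for total selenium, and the spare aliquot makes a good reference for the new batch.

Keep the replacements in the cold room, labeled "do not freeze," with backups elsewhere. If you ever need frozen stocks, test an aliquot in 5 to 10% trehalose first.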